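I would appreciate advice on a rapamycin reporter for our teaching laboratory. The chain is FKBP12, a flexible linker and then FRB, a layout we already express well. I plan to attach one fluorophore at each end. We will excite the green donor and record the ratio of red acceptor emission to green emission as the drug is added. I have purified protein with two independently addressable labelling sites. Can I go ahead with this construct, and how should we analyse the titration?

The usual approach is to keep the construct that expresses well and attach both labels. Its flaw appears in sensors that brighten by releasing a dye from tryptophan quenching. There, the tryptophan-rich domain should follow a single N-terminal dye, and another dye may add quenching that binding cannot undo.

Your readout, however, is acceptor emission relative to donor emission. That is FRET, which needs both fluorophores and reports changes in their separation and orientation. Tryptophan counts give you no reason to reverse the domains or remove a label, so go ahead.

Label each site and remove free dye. Prepare donor-only and acceptor-only controls to correct for bleed-through and direct acceptor excitation, and to see whether the drug affects either dye alone. Titrate rapamycin at fixed protein and solvent concentrations, keeping the protein well below the expected midpoint if the signal allows. Subtract blanks, calculate the corrected acceptor-to-donor ratio, and fit a four-parameter logistic curve against drug concentration. Report the EC50 and the change in ratio, and confirm that the curve reaches a plateau.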